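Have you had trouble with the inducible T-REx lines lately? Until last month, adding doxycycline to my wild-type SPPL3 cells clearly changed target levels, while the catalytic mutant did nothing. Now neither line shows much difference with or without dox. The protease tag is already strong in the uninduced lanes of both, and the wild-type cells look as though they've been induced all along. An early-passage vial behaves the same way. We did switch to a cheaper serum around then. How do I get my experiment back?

Your new serum very likely contains tetracyclines, which can carry over from treated cattle. A few ng/mL can induce T-REx cells, so both lines are already on and dox adds little. The early-passage vial argues against drift, and the wild-type phenotype suggests that SPPL3 itself is working.

Here is how I would recover the experiment:

1. Get some of the old serum lot, or buy serum tested for use with Tet systems. Make fresh medium, including whatever you use to quench trypsin.

2. Thaw vials frozen before the switch directly into that medium. Prolonged SPPL3 expression depletes Golgi glycosyltransferases, alters glycosylation and may select for adapted cells, so fresh stocks are safer than rescued cultures.

3. Split each line into clean and suspect serum, each with and without your usual dox dose (100 ng/mL is a reasonable default). Blot for the tag and target after 24 to 48 hours. A low baseline with restored induction only in clean serum confirms the cause.

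4. If you must rescue the current cultures, wash well, replate in clean medium and wash again after attachment. Allow two or three passages, and check that the target has recovered too, since it may lag behind loss of the tag.

If the tag stays strong in clean serum, first rule out dox contamination by replacing shared medium and supplements, and try a second tested serum lot. Then check for loss of the Tet repressor, although that is unlikely in two lines and an early vial at once. Blot for TetR against the parental cells and confirm that blasticidin selection has been maintained, usually at 5 to 15 µg/mL for 293 lines. If TetR is low, reselect or return to another stock.

Once you find a good lot, reserve enough for the project. Also flag everything frozen or measured since the switch, because those uninduced controls were probably induced and real effects may have looked negative.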